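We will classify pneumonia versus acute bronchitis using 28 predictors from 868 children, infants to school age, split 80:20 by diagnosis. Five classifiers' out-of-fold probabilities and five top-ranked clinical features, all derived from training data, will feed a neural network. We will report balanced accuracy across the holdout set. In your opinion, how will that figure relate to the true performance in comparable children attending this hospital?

The first consideration is whether information from the holdout can reach the model. Stacking can leak when base classifiers score cases they were trained on, or when features are ranked on the full dataset. Here the probabilities are out-of-fold and the ranking uses training data only. Any remaining overfitting within training would lower the holdout score along with the true performance, so it would not make the estimate optimistic.

A second concern is that pooling could conceal weak performance in infants or in one sex. Presentation does vary with age, so subgroup differences are plausible. To bias the overall figure, however, the holdout would need a substantially different mix of children from the target population. A random split within each diagnosis preserves that mix on average. Even a chance five-point shift in the share of infants, combined with a fifteen-point accuracy deficit in that group, would move the total by less than one point. Subgroup performance is a separate question from the hospital-wide average.

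Sampling error is larger. The holdout will contain about 174 children, and at a balanced accuracy near 0.80 the standard error would be roughly 0.03.

The reported figure should therefore be an approximately unbiased estimate of balanced accuracy in comparable children at this hospital, with a rough 95% margin of six percentage points either way. The plan stands, with the holdout scored once after the model is fixed and the result reported with its confidence interval.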